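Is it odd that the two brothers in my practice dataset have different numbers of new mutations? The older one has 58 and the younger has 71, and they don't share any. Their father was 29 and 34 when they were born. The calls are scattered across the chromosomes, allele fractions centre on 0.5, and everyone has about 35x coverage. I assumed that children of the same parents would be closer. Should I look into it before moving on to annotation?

No, that isn't odd, and you can move on to annotation. Both counts are in the usual range of roughly 50 to 90 new mutations per genome, and a gap of 13 between brothers is unremarkable.

Three things explain what you are seeing:

- Chance alone produces gaps this size. Mutation counts behave roughly like Poisson counts, so with an average near 65, each child varies by about 8 either way, and the difference between two children has a standard deviation of about 11.

- Parental age pushes in the direction you found. Each extra year adds about 1.5 mutations from the father and about 0.4 from the mother, so you would expect the younger brother to have around 9 or 10 more.

- Sharing none is the usual result. Each brother came from a different sperm and egg, with their own mutations. Siblings occasionally share one or a few when a parent is mosaic.

Your quality checks are reassuring too. Allele fractions around 0.5 are what true heterozygous variants give, calls scattered across the chromosomes argue against a local mapping problem, and similar coverage makes the two counts comparable. I would only investigate in a future dataset if a child had hundreds of calls, tight clusters or many allele fractions well below 0.3.

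For annotation, Ensembl VEP or SnpEff will do the job, provided the database matches the genome build you aligned to. Add gnomAD frequencies, since true new mutations should mostly be absent or very rare there. Expect nearly everything to be intronic or intergenic, with about zero to three coding changes per brother, so finding none in one of them would not mean the run had failed.

If a call looks damaging, view it in IGV alongside both parents before interpreting it. Healthy people carry new missense variants too, so a high prediction score alone says little about disease.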